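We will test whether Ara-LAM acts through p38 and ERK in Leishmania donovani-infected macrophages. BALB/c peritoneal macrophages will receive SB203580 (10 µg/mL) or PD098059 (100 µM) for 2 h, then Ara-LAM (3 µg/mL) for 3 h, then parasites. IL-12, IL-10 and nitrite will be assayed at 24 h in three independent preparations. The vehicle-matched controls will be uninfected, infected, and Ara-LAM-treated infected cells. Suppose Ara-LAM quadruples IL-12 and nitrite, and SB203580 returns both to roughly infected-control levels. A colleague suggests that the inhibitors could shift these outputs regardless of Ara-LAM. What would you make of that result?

The colleague's suggestion has a basis, since p38 contributes to cytokine and inducible nitric oxide synthase expression under many stimuli, and the design has no infected cells given inhibitor alone. What matters is whether an independent effect could be large enough to imitate the reversal.

Let infected-control output be one unit and Ara-LAM-treated output four. SB203580 removes about three units. Even abolishing all the output that exists without Ara-LAM would remove only one, so a baseline shift cannot explain the loss. Alternatively, the drug could cut all output fourfold, leaving the fold response to Ara-LAM intact. However, L. donovani already dampens p38 signalling, IL-12 and nitric oxide, so there is probably little p38-driven baseline to remove. General suppression on that scale would more likely require substantial cell damage, which is not the expected outcome but is easily checked by measuring viability at 24 h. The argument is weaker for smaller changes, including any modest shift in IL-10 or with PD098059.

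A separate concern is selectivity. SB203580 at 10 µg/mL is about 26 µM, enough to affect other kinases, including RIPK2. This limits how firmly the target can be named. Still, p38 will be strongly inhibited and is an established mediator of the TLR2 signalling that Ara-LAM triggers, so it remains the simplest explanation.

The result would therefore best be read as showing that the Ara-LAM-induced rise in IL-12 and nitrite depends largely on an SB203580-sensitive pathway, most probably p38. An independent baseline shift is unlikely to overturn that reading. Inhibitor-only infected wells would measure the shift cheaply, and reversal at roughly 1–5 µM would strengthen the attribution to p38. Showing that Ara-LAM itself activates p38 would require a phosphorylation measurement, while the role of ERK must be judged from the PD098059 arm.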